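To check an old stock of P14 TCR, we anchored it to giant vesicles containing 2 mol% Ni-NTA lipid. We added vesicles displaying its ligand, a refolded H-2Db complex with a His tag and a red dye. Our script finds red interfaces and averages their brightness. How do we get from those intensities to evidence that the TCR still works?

That average could pass a dead TCR, because refolded, labeled H-2Db may pull its own vesicles together.

Overlapping membranes add their light, so define R = I(contact)/[I(free A) + I(free B)] after background subtraction. If a fraction f of scored interfaces are ligand–ligand, then mean R = f × R(self) + (1 − f) × R(mixed). This can exceed 1 even when R(mixed) equals 1.

You therefore need both terms separately. Self-binding is thinly documented, so measure R(self) on equally loaded H-2Db vesicles alone. Add lipid dye to the TCR vesicles, and judge activity from verified mixed pairs.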